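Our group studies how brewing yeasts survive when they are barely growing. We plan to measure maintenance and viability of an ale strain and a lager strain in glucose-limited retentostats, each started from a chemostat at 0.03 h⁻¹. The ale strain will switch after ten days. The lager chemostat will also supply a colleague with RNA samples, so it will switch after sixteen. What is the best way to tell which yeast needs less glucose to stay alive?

Give both yeasts the same chemostat duration, and collect the later RNA samples from a separate vessel. Otherwise you cannot separate strain from history. Passing five volume changes shows that the medium has been replaced, but says little about how cells will adapt to scarcer glucose.

In recombinant Komagataella phaffii, prolonging a slow chemostat can substantially raise subsequent maintenance and reduce viability. That evidence is narrow, so matching is a precaution for brewing yeasts, and no correction factor carries over.

Set a common switching window with a firm end. Ten days gives 0.03 × 240 = 7.2 volume changes, a reasonable provisional choice once steady state is confirmed. Count backward to schedule inoculation.

Measure viability alongside dry weight, and fit each biomass curve, allowing for death, with qS = μ/YXS + mS. Here qS is glucose uptake per viable biomass, μ is growth rate, YXS is maximum biomass yield and mS is maintenance. Add production rate divided by maximum product yield for any product drawing additional glucose.

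To check whether timing matters in your yeasts, run replicates at both ten and sixteen days.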